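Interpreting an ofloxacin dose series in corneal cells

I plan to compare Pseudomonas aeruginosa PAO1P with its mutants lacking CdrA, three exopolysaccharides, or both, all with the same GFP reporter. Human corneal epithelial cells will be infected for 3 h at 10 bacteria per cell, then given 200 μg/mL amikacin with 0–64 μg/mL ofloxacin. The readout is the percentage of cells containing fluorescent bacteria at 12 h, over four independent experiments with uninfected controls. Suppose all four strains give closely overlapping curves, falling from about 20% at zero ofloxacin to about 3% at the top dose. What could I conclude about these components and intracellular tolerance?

I'm asking whether a protection assay, which assumes comparable starting infections, suits strains missing adhesins and matrix. They could enter cells differently. To hide a tolerance defect, though, greater entry would have to offset poorer survival across the whole series. All four give about 20% without ofloxacin, far from saturation, and then decline together. That makes an important entry difference unlikely.

Counting fluorescent bacteria also relies on fluorescence tracking survival, which works best when killed cells lyse. Ofloxacin can leave dead bacteria intact and green. The fall from 20% to 3% shows that the assay responds strongly to the drug, so a major shift in sensitivity should be visible. Still, I can't assume that every remaining focus is alive, or exclude small differences in bacterial numbers per cell.

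I would conclude that CdrA and the three exopolysaccharides, separately or together, are not required for the intracellular persistence under ofloxacin measured here. The combined mutant also argues against the protein and polysaccharides covering for each other. That conclusion applies to PAO1P in these cells at 12 h, and I would recover colonies after washout before describing the residual 3% as viable survivors.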